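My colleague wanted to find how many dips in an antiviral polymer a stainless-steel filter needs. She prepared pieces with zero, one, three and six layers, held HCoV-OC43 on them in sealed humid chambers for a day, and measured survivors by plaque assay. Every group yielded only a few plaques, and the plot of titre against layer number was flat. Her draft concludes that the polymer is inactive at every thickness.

That conclusion is premature, because the zero-layer filter may itself remove four log or more of recoverable OC43 during a wet day, masking the polymer's activity. She should repeat with three or more sterile plastic dishes, treated identically for equally long. Subtracting the bare filter's mean log titre from the plastic's separates substrate activity from natural decay. If the gap is large, she should dry 75 µL drops on all surfaces in a safety cabinet for about three hours, then titrate. Once bare filter matches plastic, further reductions can be credited to the polymer.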